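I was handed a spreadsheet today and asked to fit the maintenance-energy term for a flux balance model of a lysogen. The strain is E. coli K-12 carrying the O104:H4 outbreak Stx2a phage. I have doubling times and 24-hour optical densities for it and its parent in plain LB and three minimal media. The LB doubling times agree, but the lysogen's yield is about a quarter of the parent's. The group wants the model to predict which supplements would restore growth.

Each endpoint records only the biomass still intact at 24 hours. This lysogen can grow normally in LB and then crash in early stationary phase to some 10-30% of its parent's final density, apparently because the prophage induces by itself. If I fit that as maintenance energy, I will be recommending supplements for cells that burst.

So I first need full curves, from which I will get 1 − final/peak. For all four media, I also need qPCR on exponential starters and final whole cultures. I will take ΔCt = Ct(phage) − Ct(chromosome) and calculate the increase as 2^[ΔCt(starter) − ΔCt(final)].

Wherever density falls and that ratio soars, the endpoint stays out of my fit. Minimal-medium defects that do not track the ratio are my candidates for real metabolic costs. I will use the second growth phase if LB carryover produced two.

Induction is an inference from limited evidence, so I will request viable counts and colony PCR of survivors too. I won't transfer this assumption to other Stx2a models, since uninduced 933W lysogens can release no detectable phage.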